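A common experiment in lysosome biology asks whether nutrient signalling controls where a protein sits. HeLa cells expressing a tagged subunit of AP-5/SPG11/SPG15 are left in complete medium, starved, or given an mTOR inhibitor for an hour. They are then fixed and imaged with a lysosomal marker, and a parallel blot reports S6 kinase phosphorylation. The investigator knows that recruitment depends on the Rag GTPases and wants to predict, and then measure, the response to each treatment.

Most people first group the treatments by kinase activity, expecting the drug to copy starvation. Others expect no drug effect, since the Rags act upstream. Both overlook where mTORC1 ends up. Starvation releases it from lysosomes, and AP-5/SPG11/SPG15 recruitment rises. Inhibitors trap it there, and within an hour the complex falls below its fed level.

1. Record kinase activity, Rag nucleotide state and mTORC1 location separately. Fed cells have active kinase, GTP-loaded RagA and lysosomal mTORC1. Starved cells have inactive kinase, GDP-loaded RagA and dispersed mTORC1. Drug-treated cells have inhibited kinase, presumably fed-state Rags and trapped mTORC1. Wherever it is trapped, predict a loss of this complex.

2. Compare an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin, giving the drugs in complete medium. Stain for the subunit, LAMP1 and mTOR. Confirm that mTOR disperses with starvation and stays punctate with the drugs, a distinction the blot cannot make.

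3. Ensure that a fall from the dim baseline is detectable. Amplify weak GFP with an antibody, and define the floor with RagC knockdown or an hour of 100 nM wortmannin, which depletes the PI3P the complex also needs.

4. Count puncta per cell at one threshold, including cells with none. Within each replicate, divide the treated mean by the vehicle mean. Avoid overall brightness, since released protein can make cells look brighter.

5. Test the mechanism with RAPTOR knockdown, which removes lysosomal mTORC1 but spares SPG15 recruitment. If trapped mTORC1 excludes the complex, the drugs should then lose their effect. This rescue has not been established.

Competition remains a hypothesis. RAPTOR knockdown alone does not visibly increase recruitment, GDP-locked RagC recruits both complexes, and direct Rag binding is unproven. Check the direction afresh for other cells, longer treatments and other partners. TFEB, for instance, accumulates on lysosomes with Torin1.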